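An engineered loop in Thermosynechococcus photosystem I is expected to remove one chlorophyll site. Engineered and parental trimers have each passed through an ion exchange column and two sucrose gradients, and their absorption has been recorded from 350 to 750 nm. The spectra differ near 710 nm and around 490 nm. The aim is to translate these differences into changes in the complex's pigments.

Absorbances add, so a baseline-corrected spectrum is A(λ) = c[P(λ) + kC(λ)]. Here c combines concentration and path length, P is the integral pigments' spectrum per monomer, and k counts loosely attached carotenoids with spectrum C.

Carotenoids barely absorb over 550–750 nm, so the area Q in that range is approximately proportional to c times the chlorophyll count N. Forming S = N × A/Q, with N one lower for the expected deletion, removes c. Mutant minus parent then gives:

ΔS ∝ ΔP + ΔkC.

Two gradients do not guarantee that Δk is zero. One surplus carotene contributes roughly 2% of the red maximum, rivaling the chlorophyll being sought, and a single subtraction cannot separate the terms.

Gentle purification, however, lowers k while preserving P. Therefore, run both samples in parallel on another 10–30% sucrose gradient in 0.05% dodecyl maltoside, collect the trimers, and overlay ΔS from both stages.

If the 490 nm feature disappears with the red difference unchanged, it belonged to ΔkC. Persistent features exceeding variation among parental preparations are candidates for ΔP. A changing red difference suggests damage or free chlorophyll. Nothing ensures that one extra run suffices, so repeat until a shrinking signal levels off.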